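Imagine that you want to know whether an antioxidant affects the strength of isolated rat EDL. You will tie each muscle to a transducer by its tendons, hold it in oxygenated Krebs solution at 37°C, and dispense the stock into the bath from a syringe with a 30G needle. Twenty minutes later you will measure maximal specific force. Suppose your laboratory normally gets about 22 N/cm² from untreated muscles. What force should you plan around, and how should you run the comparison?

You may recall that injecting this muscle has a price. When a 30G needle is passed lengthwise through an isolated rat EDL twice, maximal specific force promptly drops by about 30%, even if the syringe is empty. Such experiments need a lower planning baseline and a needle-only group.

Now look at where our needle goes. It empties into the bath. Nobody pierces the muscle, or grips or stretches it to make an injection. Your ordinary benchmark applies, and you plan around 22 N/cm².

First, choose your sample size from that value, your usual variability and the smallest change you care about. Take both EDLs from each rat, and randomly assign one to antioxidant and the other to vehicle.

Second, mount the muscles, let them equilibrate, and adjust each to its optimal length. Record that length and make sure stimulation is supramaximal.

Third, record baseline tetani on the plateau of the force-frequency curve, say at 150 Hz, with rests between contractions. Apply your normal acceptance criteria. A muscle giving only 15 N/cm² at this stage has no injection to excuse it, so examine the dissection, ties and oxygen supply.

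Fourth, add the antioxidant to one bath and an equal volume of its solvent to the other. Wait twenty minutes and repeat the same stimulation. The solvent bath accounts for both the vehicle and the passage of time.

Fifth, blot and weigh each muscle. Calculate cross-sectional area as mass divided by the product of fiber length and density, using 1.06 g/cm³ and your standard conversion from muscle length to fiber length. Divide force by that area.

Finally, calculate the difference within each pair, and report the mean difference from bath vehicle, with its confidence interval, as the antioxidant's effect.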